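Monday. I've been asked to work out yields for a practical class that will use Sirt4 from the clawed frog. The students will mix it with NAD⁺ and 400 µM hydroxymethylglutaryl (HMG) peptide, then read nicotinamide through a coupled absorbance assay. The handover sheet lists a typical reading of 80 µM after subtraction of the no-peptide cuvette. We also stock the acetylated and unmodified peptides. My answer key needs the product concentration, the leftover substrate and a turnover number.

My first impulse is to write 80 µM made and 320 µM left, but that assumes every NAD⁺ cleaved frees a lysine. Nicotinamide comes off early, and HMG peptide encourages Sirt4 to hydrolyze NAD⁺ while keeping its own modification. I should expect only around two fifths of the reading to be product. The blank cuvette is no help, since without peptide that extra hydrolysis never starts.

My draft key will therefore say about 32 µM made and 368 µM left. There isn't much evidence behind that fraction, and our sequence or buffer could change it, so I need a calibration before printing anything.

First, I'll run the exact class reaction and its blank, with the acetylated peptide alongside, and record nicotinamide over the class incubation time.

Second, I'll take aliquots at the beginning and end of that interval and stop each with an equal volume of 0.5% trifluoroacetic acid.

Third, I'll quantify modified and unmodified peptide by reverse-phase HPLC, using our stocks as standards and doubling the values to undo the quench dilution.

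Fourth, I'll work out f for each peptide by dividing product formed by blank-corrected nicotinamide.

Fifth, I'll make sure that the substrate that vanished turns up as product. The acetyl reaction ought to give f close to 1. If it comes out low too, I'll suspect my standards or recovery before blaming the enzyme. If it behaves, I still need the separate HMG value.

Finally, I'll put product = f × nicotinamide and leftover substrate = 400 µM − product in the key. The nicotinamide-based kcat gets multiplied by f as well, as does kcat/KM, once I've seen that f holds at several times and peptide concentrations.

I'll also leave a note for next year's demonstrator that changing the sirtuin or acyl group, or moving to a whole protein, means measuring f again.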